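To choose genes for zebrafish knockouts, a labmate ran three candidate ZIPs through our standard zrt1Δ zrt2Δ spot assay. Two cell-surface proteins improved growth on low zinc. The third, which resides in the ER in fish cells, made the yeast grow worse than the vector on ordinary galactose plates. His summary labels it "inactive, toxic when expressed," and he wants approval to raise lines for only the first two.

Dropping the third gene now could discard a working transporter. Its entry should read "unresolved." An ER ZIP releases zinc into the cytosol, and this can apparently reach harmful levels even when the main uptake systems are missing.

Before choosing fish lines, he should repeat the spots on plain galactose and on galactose containing 20 µM TPEN, going lower if the vector strain is badly inhibited. TPEN reaches zinc inside cells, whereas EDTA mainly acts outside. The crucial observation is whether the ZIP spots themselves get stronger. Taking zinc from zinc-poor yeast should not cure a general expression burden, so improvement would be consistent with zinc transport into the cytosol and would keep the gene on the list.

A 3 mM ZnCl₂ plate can add support, although making sick cells sicker proves little alone. Because the precedent is narrow and TPEN binds other metals, he could also look for decreases in ZRT1 promoter-luciferase signal and alkaline phosphatase activity. None of this predicts why a knockout fish might be unwell, since losing the protein could trap zinc in the ER.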